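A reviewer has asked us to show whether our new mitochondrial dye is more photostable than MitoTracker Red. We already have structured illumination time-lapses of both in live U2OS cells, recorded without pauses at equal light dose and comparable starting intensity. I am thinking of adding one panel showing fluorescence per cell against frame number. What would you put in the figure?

Lead with mitochondrial retention. Under constant light, either dye may relocate to the endoplasmic reticulum and stay fluorescent, inflating per-cell values, sometimes above baseline, and possibly reversing your conclusion.

Segment mitochondria with a threshold recomputed at each time point, and verify that late masks omit reticulum. Using intensities that have not been rescaled, divide each background-corrected mitochondrial mean by its initial value. Show your per-cell curve alongside, marking 20% mitochondrial loss. Give fluorescence outside mitochondria and mitochondrial thickening a panel each. Segmentation here is a judgement call, so test whether modest cutoff changes alter the winner.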